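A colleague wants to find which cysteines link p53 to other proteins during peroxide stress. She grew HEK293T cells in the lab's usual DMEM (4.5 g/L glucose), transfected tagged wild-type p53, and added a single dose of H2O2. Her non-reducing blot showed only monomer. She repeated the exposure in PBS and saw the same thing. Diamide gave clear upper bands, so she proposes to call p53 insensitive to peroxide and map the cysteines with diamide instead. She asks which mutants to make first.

The mutants should wait until she has retested wild-type p53 in cells both grown and treated in low-glucose DMEM (1 g/L). High-glucose culture can leave peroxide-induced p53 complexes almost undetectable, while low-glucose culture can bring them to roughly diamide levels. Glucose probably supplies the NADPH that cells use to remove disulfides. Her PBS repeat does not exclude this problem, because changing the liquid only for the exposure fails to restore the signal.

She should try overnight and several-day adaptations, keeping high-glucose dishes alongside and untreated controls in both media. Diamide at 200 µM for 15 minutes remains her positive control, and she should harvest the peroxide dishes early too. After blocking with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, she should lyse with 100 mM iodoacetamide, immunoprecipitate, and look for upper bands that collapse on reduction.

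Evidence for the glucose effect is limited, so the paired media are her check. If complexes appear, she should screen the mutants with peroxide under those conditions, since diamide may favor different cysteines.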